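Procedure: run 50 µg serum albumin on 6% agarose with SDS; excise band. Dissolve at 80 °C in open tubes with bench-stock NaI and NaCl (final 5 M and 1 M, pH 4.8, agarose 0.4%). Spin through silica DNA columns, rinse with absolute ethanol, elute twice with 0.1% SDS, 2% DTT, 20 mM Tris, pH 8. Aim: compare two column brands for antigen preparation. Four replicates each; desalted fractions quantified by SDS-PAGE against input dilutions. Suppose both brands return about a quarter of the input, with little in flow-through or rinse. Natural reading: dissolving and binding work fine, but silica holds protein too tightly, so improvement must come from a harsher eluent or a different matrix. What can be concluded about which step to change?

To blame the silica, I need the missing three quarters to have reached the column as intact albumin and stayed there. What I actually know is that little recognizable albumin appears in the flow-through or rinse. Retention is inferred by subtraction, and a gel band only counts protein that still migrates and stains normally.

Could the measurement lose it? Desalting deals with salt interference, though it can cost protein, as can excision. Four replicates make chance unlikely but repeat any shared loss. Two brands agreeing fits either similar silica or a common upstream problem. The eluent already contains SDS and plenty of DTT, so I am not convinced it is too gentle.

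That leaves the assumption that dissolving merely melts agarose. At pH 4.8, brief heating should cause little acid hydrolysis. But iodide oxidizes in air and light, so bench-stock NaI may already contain iodine, and warm, acidic, open tubes favour making more. I have only about 0.75 nmol of albumin. Converting just 0.01% of 5 M iodide gives 0.25 mM iodine, or 125 nmol in an illustrative 0.5 mL. That is ample to iodinate tyrosines, oxidize other residues and potentially cleave or aggregate the protein. DTT at elution cannot reverse most of this. Damaged albumin could vanish from the expected band in every fraction, while untreated input looks normal. It would also be a poorer antigen.

I haven't shown that this happens, but it means the result cannot clear the dissolving step or implicate elution. I would keep the columns and eluent and change dissolution first, using fresh, colourless NaI with about 10 mM DTT in capped tubes. I would compare old and protected dissolutions before any column, identically desalted and run against input. Only if albumin arrives intact and still goes missing would I turn to the eluent or matrix.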